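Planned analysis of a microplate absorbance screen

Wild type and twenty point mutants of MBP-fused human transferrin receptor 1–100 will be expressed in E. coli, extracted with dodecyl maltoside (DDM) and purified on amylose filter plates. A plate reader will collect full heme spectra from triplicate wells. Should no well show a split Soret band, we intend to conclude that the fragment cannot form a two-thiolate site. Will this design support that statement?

Before screening, we must purify one wild-type membrane batch in both Triton X-100 (1% for extraction, 0.1% subsequently) and DDM (2%, subsequently 0.2%), then read imidazole-free samples against matched blank wells. This fragment displays its two-thiolate split in Triton and mostly loses it under the DDM recipe, so replicating DDM wells cannot support our statement.

Conclusions will cover purified protein only. Matching spectra will allow either recipe. If the split appears reproducibly with just one, every wild-type and mutant well will be prepared with that detergent at those concentrations.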